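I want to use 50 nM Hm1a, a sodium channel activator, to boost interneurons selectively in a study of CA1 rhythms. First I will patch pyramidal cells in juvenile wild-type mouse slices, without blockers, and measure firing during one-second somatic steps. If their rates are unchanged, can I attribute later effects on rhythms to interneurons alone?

Your control excites cells by one route, while your experiment relies on another. A negative result carries over poorly when the test omits machinery that the real input uses. During rhythms, pyramidal cells are driven through synapses, whose dendritic amplification your steps probably bypass. Unchanged rates could thus lead you to credit interneurons with effects that also involve pyramidal cells.

In fact, expect Hm1a to raise single-shock spike probability in wild-type pyramidal cells as well as oriens interneurons, even with inhibition working. To see this, hold each cell near −60 mV and tune Schaffer collateral stimulation until four to six of ten shocks at 1 Hz evoke a spike. Retest in Hm1a without retuning, and use the change in probability, compared with vehicle, to judge which populations are affected.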